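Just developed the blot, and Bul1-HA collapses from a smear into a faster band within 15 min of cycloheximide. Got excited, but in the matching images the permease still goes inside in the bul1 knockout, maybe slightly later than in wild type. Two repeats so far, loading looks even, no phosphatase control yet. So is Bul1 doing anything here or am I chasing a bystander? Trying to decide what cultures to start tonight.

My best bet is that Bul1 responds to cycloheximide but is redundant for this permease, with Bul2 the likeliest cover. A single knockout cannot separate that from a bystander, and I would not trust a slight delay from two repeats.

Tonight, start wild type, bul1, bul2 and the bul1 bul2 double, all with the tagged permease, plus Bul1-HA and an untagged control. Add an rsp5 hypomorph such as npi1, or end3, as a control for blocked uptake, and any relevant arrestin mutants you have. If the double does not exist, start bul1 for transformation.

If your permease is Can1, use ammonium minimal medium without arginine, lysine or histidine, auxotrophies permitting. There its cycloheximide response requires Bul1/2, at least in Σ1278b, whereas on proline it appears to need neither the Buls nor Art1. For another permease or background, pilot both nitrogen sources.

There are three possibilities:

1. Bul2 covers for Bul1. The double should then retain the permease clearly longer than either single. Restoring uptake with Bul1-HA would confirm this and show that the tagged protein works.
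2. Another Rsp5 adaptor does most of the work. Cycloheximide-induced uptake of Lyp1 depends on Art2, for example. Art1 can take over for Can1 when substrates are present, because transport exposes its recognition site. A Bul contribution may only appear once the main adaptor is deleted.
3. Bul1 is a bystander. Cycloheximide activates TORC1, which can promote Bul1 dephosphorylation whatever the cargo. If removing both Buls changes nothing, even in the arrestin mutant and on a second nitrogen source, I would move on.

Tomorrow, treat mid-log cultures with your usual dose and image at 0, 15, 30, 60, 90 and 180 minutes, with a solvent control. Measure rim intensity blind in 50 to 100 cells per point, since an endpoint can hide a rate difference. If the tag is GFP, blotting for free GFP gives an independent measure of vacuolar delivery. Note where the internal signal ends up too, because the Buls can affect sorting after internalisation.

For the smear, treat extract from untreated cells with lambda phosphatase for 30 minutes at 30°C, with and without phosphatase inhibitors, and run it beside the cycloheximide sample. Collapse to the same fast band supports dephosphorylation, but the mutant time course is what tells you whether to keep chasing it.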